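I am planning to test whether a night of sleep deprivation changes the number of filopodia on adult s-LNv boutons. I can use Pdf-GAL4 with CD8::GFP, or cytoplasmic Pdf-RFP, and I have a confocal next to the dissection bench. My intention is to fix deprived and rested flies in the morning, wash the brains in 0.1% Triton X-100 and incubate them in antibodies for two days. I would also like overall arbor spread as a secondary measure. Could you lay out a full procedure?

Take the filopodia counts from fresh, unfixed brains. After fixation and detergent immunolabelling, substantially fewer can be visible, and a well-preserved arbor gives you no warning.

1. Use CD8::GFP in both deprived and rested flies. A cytoplasmic reporter can miss filopodia even in living tissue.
2. Prepare saline containing, in mM, 103 NaCl, 3 KCl, 5 TES, 8 trehalose, 10 glucose, 26 NaHCO3, 1 NaH2PO4, 4 MgCl2 and 1.5 CaCl2. Filter it before use.
3. Dissect one brain at a time without fixative, mount it in saline and image native GFP immediately. This step matters most.
4. Alternate between groups and keep the delay after dissection the same. Code the files before counting.
5. Validate the counts before relying on them. Image the same terminals live, after fixation alone and after detergent and staining. Keep other brains unfixed in saline and image them at equal times. Score all stages blind to find where filopodia disappear and whether fixation without detergent would be adequate. If counts increase in saline, treat that as a warning about the fresh counts too.
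6. Measure spread in separate Pdf-RFP flies without CD8::GFP. In fixed brains, Pdf-RFP reports daily remodelling, whereas that change is blunted or undetectable in flies with CD8::GFP under Pdf-GAL4.
7. For those flies, fix heads in 4% paraformaldehyde, pH 7.5, for 50 minutes at room temperature with gentle agitation, then dissect and stain. Do not fix heads unagitated on ice or fix whole flies after ethanol de-waxing, as either deforms about three quarters of brains.
8. Mount all the fixed brains in the same medium, since the choice alters measured length and complexity.

Set up two cohorts, with live CD8::GFP brains for the filopodia and fixed Pdf-RFP brains for the spread.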